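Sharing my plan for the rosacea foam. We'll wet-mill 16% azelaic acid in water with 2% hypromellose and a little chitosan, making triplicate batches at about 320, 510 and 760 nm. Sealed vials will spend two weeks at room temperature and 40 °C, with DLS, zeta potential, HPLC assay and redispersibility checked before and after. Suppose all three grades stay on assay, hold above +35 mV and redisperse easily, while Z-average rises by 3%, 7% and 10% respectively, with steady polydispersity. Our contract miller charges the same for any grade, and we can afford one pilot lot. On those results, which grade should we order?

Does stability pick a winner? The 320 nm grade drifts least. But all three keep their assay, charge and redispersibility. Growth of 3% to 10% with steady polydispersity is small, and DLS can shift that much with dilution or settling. But calling these passes assumes that growth would move the average. Would it?

Azelaic acid dissolves at roughly two grams per litre, and more when warm. Unlike a very insoluble drug, it can readily travel through the water from small crystals to large ones. The finest particles dissolve most easily, so the 320 nm grade may be the most vulnerable, especially at 40 °C.

A few crystals could grow into micron-sized needles that settle or escape the diluted sample. DLS would then describe the remaining fines and look steady. Assay counts drug at any size, while charge and redispersibility address only clumping and caking. Every result you list could hold in a batch that is recrystallising.

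I would not order yet. Examine undiluted, redispersed samples under an optical microscope, both fresh and after storage at each temperature, without letting the slides dry. Reject batches with needles whatever DLS says, and choose among the needle-free grades. If none is clean, reformulate before paying for the pilot.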